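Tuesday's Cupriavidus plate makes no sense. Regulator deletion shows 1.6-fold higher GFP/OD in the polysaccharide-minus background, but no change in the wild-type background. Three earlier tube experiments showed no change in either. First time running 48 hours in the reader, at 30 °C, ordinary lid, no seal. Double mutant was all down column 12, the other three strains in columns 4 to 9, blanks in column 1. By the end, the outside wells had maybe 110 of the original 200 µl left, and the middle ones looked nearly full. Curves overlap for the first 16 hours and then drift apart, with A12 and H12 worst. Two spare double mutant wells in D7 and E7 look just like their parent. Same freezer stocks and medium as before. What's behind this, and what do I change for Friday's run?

This is almost certainly an evaporation artifact. The double mutant sat on the edge, the corners were worst, and the same strain in D7 and E7 agrees with your tubes. Losing nearly half the volume concentrates the medium and changes aeration and the optics, which GFP/OD won't correct.

For Friday, I'd change these things:

- Use only the inner 60 wells, and fill the perimeter with 200 to 300 µl of sterile water or medium.
- Scatter all four strains and the blanks across the interior, ideally with three independent cultures per strain. Tuesday's blanks were drying too.
- Keep the lid and tape its rim with Micropore. A clear, gas-permeable seal is an alternative, but check its fluorescence background and water loss first.
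- Stop at 24 hours if that covers the growth phase you need. Otherwise, check the remaining volumes at 48 hours, aiming for under 10% loss.

Before then, plot Tuesday's raw OD and GFP separately, including the blanks, to see which drifted. The first 16 hours are probably usable, but drop the later edge readings.

If the interior wells still dry out, grow in tubes and transfer samples to a plate for each reading. I expect the 1.6-fold difference to disappear.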